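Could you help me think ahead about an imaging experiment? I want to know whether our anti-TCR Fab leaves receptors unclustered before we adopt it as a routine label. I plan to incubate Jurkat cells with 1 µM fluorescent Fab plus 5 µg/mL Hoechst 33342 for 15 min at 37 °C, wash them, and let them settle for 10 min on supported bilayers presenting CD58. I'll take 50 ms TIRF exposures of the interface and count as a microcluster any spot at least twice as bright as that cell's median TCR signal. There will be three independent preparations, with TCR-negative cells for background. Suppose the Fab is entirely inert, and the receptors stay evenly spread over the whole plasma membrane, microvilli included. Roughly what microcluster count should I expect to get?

With an inert Fab and evenly spread receptors, the obvious expectation is a count near zero. That requires a flat membrane, though, because TIRF brightness also reports distance from the glass. Excitation falls roughly threefold per 100 nm, so membrane only about 70 nm closer than its surroundings looks twice as bright. Microvillar tips and small CD2–CD58 contacts can easily exceed that, and folds put extra membrane into a single pixel.

Spreading on CD58 will flatten some of the interface, but you can't count on it all being flat at ten minutes. TCR-negative cells won't reveal the effect, since their membranes are unlabelled, and it will recur in all three preparations.

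To separate shape from clustering, add a spectrally distinct, uniform membrane label and count only spots where the TCR-to-membrane ratio rises, with deliberately crosslinked TCR as a positive control.

As planned, expect apparent microclusters even from a perfectly inert Fab, very roughly a few to a few tens per cell, depending on spreading and how you outline the footprint.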